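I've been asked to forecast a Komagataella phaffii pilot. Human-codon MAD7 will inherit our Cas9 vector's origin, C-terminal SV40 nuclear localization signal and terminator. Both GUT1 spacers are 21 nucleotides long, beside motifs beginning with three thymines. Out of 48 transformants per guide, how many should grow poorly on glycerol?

Most people would ask whether MAD7 recognizes those sites, but three thymines are just what it prefers.

I'm less sure of the inherited shipping label. Cells don't transport everything with the same label equally well, and undelivered protein scores as inactive. The channel CALHM6 can seem silent in macrophages that make plenty of it, probably because it stays below the surface until they're activated. If MAD7 similarly lingers outside the nucleus, we'll mistake poor access for poor cutting.

My forecast is about two mutants per guide, perhaps none, since SV40 works badly for MAD7 in this host, perhaps by importing too little or, conversely, a toxic excess. One C-terminal signal from the yeast's Set7 protein might bring that to around thirty with a good guide, though the evidence is thin. Recoding for the host can cost both edits and transformants. I'll propose testing both signals on three human-codon genes, recording disruption and colony yield for all six constructs.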